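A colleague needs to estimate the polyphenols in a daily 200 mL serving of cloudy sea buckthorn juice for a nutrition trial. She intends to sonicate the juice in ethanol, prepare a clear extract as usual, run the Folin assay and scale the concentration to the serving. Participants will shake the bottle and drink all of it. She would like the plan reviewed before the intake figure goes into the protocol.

I would change the order. With this juice, clearing the extract beforehand, whether through nylon or by a fast spin, gives Folin values roughly a fifth to a third below those from filtering afterwards. That difference would carry straight into the intake estimate. Develop the colour in the uncleared extract, pass it through 0.22 μm Nylon 66, and read at 760 nm against standards and blanks treated alike. The larger figure is not confirmed as the true dose, so multiply the juice concentration in mg/L by 0.2 L and report it as gallic acid equivalents per serving, with the procedure named.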